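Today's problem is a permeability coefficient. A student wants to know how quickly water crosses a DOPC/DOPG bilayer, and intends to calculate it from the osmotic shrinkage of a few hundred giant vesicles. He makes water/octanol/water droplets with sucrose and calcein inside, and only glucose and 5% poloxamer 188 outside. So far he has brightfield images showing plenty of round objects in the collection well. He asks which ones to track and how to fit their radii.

The usual move is to outline the circles and fit radius against time, but those circles may be oil. With no glycerol present, 5% poloxamer can destroy vesicles during dewetting, when the octanol withdraws, and oil drops remain whether or not a bilayer survives. This is devastating in some laboratories and absent in others, and the difference is unexplained.

So before fitting anything, he labels the membranes in a small batch and looks for rings that hold calcein. If they are plentiful, he carries on. A glowing background with free oil and few rings means rupture, and he should try 0.1% w/v poloxamer outside and 0.02% inside.

Suppose the survivors keep their oil caps, which would distort the area available to water. In salt-free solutions, he can flow slightly squeezed droplets at about 1 mm/s, increase total lipid or the DOPG fraction, or spin at 2,000 × g for a minute. These fixes rest on a single setup, so he must inspect the result. Only filled, cap-free vesicles belong in his shrinkage fit.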